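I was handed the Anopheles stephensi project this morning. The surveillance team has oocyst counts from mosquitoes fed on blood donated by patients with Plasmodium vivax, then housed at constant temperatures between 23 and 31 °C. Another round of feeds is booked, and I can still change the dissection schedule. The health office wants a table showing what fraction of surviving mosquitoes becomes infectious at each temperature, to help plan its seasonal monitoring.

I could simply relabel oocyst prevalence, but that would assume every established infection reaches the glands. For Plasmodium falciparum in laboratory Anopheles gambiae, this is nearly true in moderate warmth and breaks down above 28 °C. At a constant 30 °C, something like six in seven oocyst-positive mosquitoes never become gland-positive, although the successful parasites develop fast. That figure rests on little evidence and belongs to different species, so I need my own.

I will write p(t) = O × C × F(t), keeping oocyst prevalence O, conversion C and the completed share of successful infections F(t) separate. Mortality gets its own analysis.

After the oocyst counts, I will schedule 10–60 gland dissections a day at each temperature until prevalence stops rising. I want one-degree steps and larger samples from 28 °C upward. Dividing each plateau by O gives me C, with uncertainty from both counts. I must not stop early, or I could mistake late arrivals for failures. The office's table will show O × C.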